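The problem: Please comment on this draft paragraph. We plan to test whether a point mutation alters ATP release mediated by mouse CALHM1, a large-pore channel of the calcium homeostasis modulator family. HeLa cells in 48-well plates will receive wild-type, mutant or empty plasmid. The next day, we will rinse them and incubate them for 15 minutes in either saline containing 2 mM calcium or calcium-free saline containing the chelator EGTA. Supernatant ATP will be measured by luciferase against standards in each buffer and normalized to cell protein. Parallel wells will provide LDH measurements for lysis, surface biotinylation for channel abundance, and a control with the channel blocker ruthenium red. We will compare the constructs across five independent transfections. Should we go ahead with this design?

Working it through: Removing extracellular calcium is a known way to open CALHM1, and ATP in the supernatant reports that opening provided other release routes are small and the assay reads fairly across conditions. The first thing to ask is therefore whether EGTA could release ATP without your channel. It can open connexin hemichannels and loosen cell attachments, and rinsing alone can provoke release. However, HeLa cells are known to express little connexin, and your empty-plasmid wells undergo the same handling, so this background is measured. Ruthenium red is not specific, but block of a signal that also depends on transfection would be persuasive.

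Could the mutant simply damage the cells? An overactive channel might, and a little lysis can supply a lot of ATP. That should appear as raised LDH, probably with reduced cell protein or high ATP in the 2 mM calcium wells, all of which you will see. A mutant that reaches the membrane poorly could likewise mimic one that conducts poorly, but surface biotinylation addresses that distinction.

The readout itself might mislead, because luciferase needs magnesium and is sensitive to ionic composition. EGTA strongly prefers calcium to magnesium, and standards in each buffer correct the remaining difference. I take that to include the buffer containing ruthenium red, which covers any light the dye absorbs. Ectonucleotidases will degrade some ATP over 15 minutes, possibly at different rates in the two salines, but mutant and wild type are compared within the same saline and cell line, so degradation is unlikely to create a difference between them.

That leaves the scope of the claim. The assay cannot separate altered gating from altered ATP permeability, but you ask only whether release changes. Five independent transfections provide the right unit of replication and a reasonable chance of detecting a substantial effect.

None of these objections holds up against the controls you have described, and I am confident the design can answer your question. Go ahead as written.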